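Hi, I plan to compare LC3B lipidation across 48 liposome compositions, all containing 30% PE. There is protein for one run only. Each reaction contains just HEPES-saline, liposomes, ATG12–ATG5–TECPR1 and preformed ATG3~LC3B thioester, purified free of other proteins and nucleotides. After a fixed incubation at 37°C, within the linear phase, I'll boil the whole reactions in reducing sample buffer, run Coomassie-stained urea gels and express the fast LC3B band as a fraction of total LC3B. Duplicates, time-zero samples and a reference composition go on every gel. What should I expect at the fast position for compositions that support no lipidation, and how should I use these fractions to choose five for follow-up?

I am treating the fast band as lipidated LC3B, so I need to know whether anything else could run there. In a complete conjugation reaction, I would worry about adenylated LC3B, which, as I recall, can migrate close to the lipidated form. But making it takes ATG7 and ATP, and my purified thioester brings neither. There is also no ATG4 to generate a faster species by processing a precursor, or to remove lipid from the product.

What happens to thioester that never reacts with lipid? Whether it hydrolyzes during incubation or is cleaved on boiling with reductant, it should give LC3B at the slow, unlipidated position. Any LC3B attached to a protein lysine would run much higher, as do ATG3 and the E3 components. Transfer to PE during quenching should be minimal with the enzymes denatured and thiol in excess, and the time-zero samples would reveal it.

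Could the fractions misrank compositions? The reaction is single-turnover, so exhausting the thioester would compress differences, but I am sampling within the linear phase. PE is fixed at 30%. Any PS present might also accept LC3B, although that is still lipidation. Boiling whole reactions avoids differences in liposome recovery, the within-lane ratio cancels loading error, and the reference exposes variation between gels. A small difference in Coomassie staining between the two forms would alter absolute yields without changing their order.

I therefore expect essentially no fast band from inactive compositions, with little risk of a false positive. I'll run the screen as planned, subtract time-zero background, normalize to each gel's reference and take the five highest duplicate means, treating differences smaller than the duplicate scatter as ties.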